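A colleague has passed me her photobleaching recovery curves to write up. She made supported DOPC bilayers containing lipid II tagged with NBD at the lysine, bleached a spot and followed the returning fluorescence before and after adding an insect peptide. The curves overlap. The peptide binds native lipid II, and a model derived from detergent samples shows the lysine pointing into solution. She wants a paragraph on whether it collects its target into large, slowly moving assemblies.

Writing "no assembly" now would treat the behaviour of the probe as that of native lipid II. Recovery curves follow only the fluorescent molecules. If the peptide engages the stem, a dye on the lysine could prevent binding or later assembly, leaving the probe to diffuse as before. The outward-pointing lysine does not reassure me, because the interface in detergent may differ from that in a bilayer.

Above all, I need to repeat the measurement with an untouched headgroup.

1. I will phosphorylate omega-azido undecaprenol, then build azido-lipid II from it using MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc.
2. To label the tail's distal end, I will combine 0.1 mM of that product with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. It will stand overnight at room temperature, away from light.
3. After DEAE cellulose purification and a phosphate assay, I will make bilayers with about 0.4 mol% probe.
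4. I will record recovery at 488 nm with and without peptide, running her original probe in parallel. Slower recovery or a larger immobile fraction would be consistent with assembly.
5. I will compare binding to each probe with binding to native lipid II, although equal binding would still leave assembly open.
6. Whatever the curves show, I will look for peptide assemblies by atomic force microscopy on bilayers containing 1 mol% native lipid II, with lipid II-free bilayers as controls.

That last step matters because the evidence on dye placement is narrow and qualitative, and a peptide that contacts the tail could be upset by the new label. Any claim about bacteria would also need a peptide titration in 1:1 DOPC/DOPG, with and without 1 mM calcium. For now, her paragraph can say only that the lysine-labelled probe's mobility did not change.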